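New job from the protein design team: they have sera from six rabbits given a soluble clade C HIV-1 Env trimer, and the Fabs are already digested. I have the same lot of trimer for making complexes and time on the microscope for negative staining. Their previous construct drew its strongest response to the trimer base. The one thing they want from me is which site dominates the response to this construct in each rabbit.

My first decision is whether the immunogen will do as the only probe. It falls short when someone needs a full list of targeted sites, or wants to say that a group failed to respond somewhere. Antibodies that are probably subdominant, often against conserved parts of gp41, can be missing from the matched map and show up on a related trimer. For those questions I would run both probes on every animal and merge the lists.

This request concerns only the dominant response to the construct itself. Finding a faint extra specificity would not change that answer, and another strain could lose the very strain-specific antibodies that might dominate. The matched trimer is the right probe.

I will incubate 15 µg of it overnight with 0.5–1 mg Fab from each rabbit, purify by size exclusion and collect similar numbers of particles. Then I will report the site most often occupied in each animal, noting any disassembly. The table will be headed "Dominant response on the immunogen," which is what they asked for.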